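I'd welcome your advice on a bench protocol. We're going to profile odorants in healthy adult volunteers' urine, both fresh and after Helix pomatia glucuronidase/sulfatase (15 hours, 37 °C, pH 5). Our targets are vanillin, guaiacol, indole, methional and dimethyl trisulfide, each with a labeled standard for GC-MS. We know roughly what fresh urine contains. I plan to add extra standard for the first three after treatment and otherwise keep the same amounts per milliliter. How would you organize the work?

The most important change is to allow for methional and dimethyl trisulfide rising too. Despite lacking an obvious conjugation site, they typically end up about ten to fifteen times higher after this incubation. Your planned spikes would usually leave both above a calibration ending at 5:1. Settle the amounts on one urine before starting the series.

1. Set aside 50 mL to extract fresh. Incubate 10 mL with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme at over 100,000 glucuronidase units/mL. Also incubate buffered urine without enzyme, and enzyme in buffer without urine.

2. Give the fresh portion your normal spike. For the treated portion, first try a separate mixture in which each amount is expected fresh concentration × 10 mL × expected rise. Use 10 to 15 for the sulfur compounds, about 10 for vanillin, and about 600 for guaiacol and indole.

3. Once incubation is over, add the standards and 10 mL of dichloromethane. The fresh portion takes 25 mL. Stir each for 30 minutes.

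4. Distill by solvent-assisted flavor evaporation at 50 °C, re-extracting the fresh portion's aqueous distillate with dichloromethane. Dry, reduce to 100–200 µL and inject.

5. Compare every analyte-to-standard ratio with a calibration from 1:5 to 5:1. Retain the spikes that fit, and revise and rerun the rest.

6. Look at where the increases appear. If they occur only in treated urine, apply no correction. If enzyme-free urine also gains, correct for it or shorten the incubation. If the enzyme blank is high, subtract it or use another preparation.

The origin of the extra methional and dimethyl trisulfide is unknown, so write them up as released or formed by treatment. Then run your volunteers with the two mixtures, leaving time for some repeats, since treated levels differ about two- to twentyfold between people, depending on the compound.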